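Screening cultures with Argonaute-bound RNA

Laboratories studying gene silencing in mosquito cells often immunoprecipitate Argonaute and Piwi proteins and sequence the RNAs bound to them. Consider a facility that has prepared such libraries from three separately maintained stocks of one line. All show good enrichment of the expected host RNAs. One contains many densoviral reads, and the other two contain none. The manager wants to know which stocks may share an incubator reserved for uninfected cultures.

Small RNA data reflect what a cell's silencing machinery processes, which can leave out a resident virus entirely. Of two densovirus-infected stocks of one line, one may yield abundant viral reads and the other none, however good the enrichment or deep the sequencing. How often this happens is unknown. The two blank stocks therefore remain undetermined. Extract DNA from all three and perform PCR for two viral regions and a host gene, alongside positive and no-template controls. Admit a stock to the incubator only after its own properly controlled negative result.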